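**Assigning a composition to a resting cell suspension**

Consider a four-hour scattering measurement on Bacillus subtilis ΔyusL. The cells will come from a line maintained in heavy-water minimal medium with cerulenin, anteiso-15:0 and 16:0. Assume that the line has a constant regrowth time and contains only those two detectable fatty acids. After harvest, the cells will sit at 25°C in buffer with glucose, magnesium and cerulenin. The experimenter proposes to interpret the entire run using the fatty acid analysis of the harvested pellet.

A hurried preparation can assign scattering to a membrane composition that the cells have not yet reached. That danger arises when this strain is first moved onto supplied fatty acids and harvested after two 1:20 passages, on the grounds that only 0.25% of the original chains should remain. In heavy-water minimal medium, losing those chains and becoming accustomed to feeding is described as taking five to eight passages. During that changeover, one follows each passage by GC/MS, waits for steady growth, and verifies inhibition in a culture denied fatty acids.

Here the changeover is already complete. The line grows at a constant rate and has no detectable chains beyond the two supplied. Nor does the holding period begin another replacement, since the fatty acid shares of adapted cells barely move over four hours in this buffer at 25°C. Additional passages would gain nothing, and the ordinary procedure applies.

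1. Grow the culture to its usual OD600 of 0.8–1.0, so that the sample represents the maintained line.
2. Collect and wash the cells. This removes fatty acids in the medium, which would otherwise be counted with those in the membrane.
3. Divide the washed material, reserving one portion for GC/MS and resuspending the other in the measurement buffer. Both measurements then describe the same harvest.
4. Convert the reserved portion's lipid chains to methyl esters and quantify them against standards. Divide the molar amount of each by the total to obtain its share, counting any labeled and unlabeled forms separately.
5. Calculate membrane contrast from those shares. The proportions in the feed are no substitute, because cells do not incorporate the two chains equally.
6. Hold the suspension at 25°C and collect the scattering data for the planned period.

The experimenter should proceed as proposed and apply the harvest composition to all four hours.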